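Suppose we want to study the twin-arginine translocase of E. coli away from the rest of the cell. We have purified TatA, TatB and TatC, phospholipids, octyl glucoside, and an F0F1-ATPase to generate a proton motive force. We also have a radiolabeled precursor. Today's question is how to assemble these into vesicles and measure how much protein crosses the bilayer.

Add the glycolipid MPIase, purified from E. coli, to that list. Without it, expect essentially no transport. MPIase appears to gather precursors at the membrane before TatC inspects their signals. Even an extract of active membranes supplies too little, probably because the hydrophilic glycan is poorly recovered. The detergent itself is fine.

Form your proteoliposomes by detergent removal. Then make separate liposomes carrying MPIase and dioleoylglycerol, each at about 25% relative to phospholipid. Combine four parts proteoliposomes with one part donor, by phospholipid, to reach roughly 5% each. Freeze, thaw and sonicate three times, and extrude through 0.4 µm pores. The diacylglycerol helps hold the proton motive force and prevents spontaneous insertion, but it cannot do MPIase's job.

After incubation with precursor and ATP, digest with proteinase K and divide protected protein by input. Include the full-length band, since the signal peptide may stay attached.

Activity will be modest. This all rests on one laboratory's work, so test it yourselves: protection should collapse when the donor carries diacylglycerol alone.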